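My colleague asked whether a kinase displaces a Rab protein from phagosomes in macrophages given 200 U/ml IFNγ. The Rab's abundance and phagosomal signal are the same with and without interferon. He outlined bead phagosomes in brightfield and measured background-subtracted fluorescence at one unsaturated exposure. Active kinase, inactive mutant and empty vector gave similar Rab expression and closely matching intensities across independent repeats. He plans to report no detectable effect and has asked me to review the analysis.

His reading is sound. A heavy cytokine dose can conceal inhibition when the cytokine drives production or recruitment of the protein being measured. The target and its partners may then outstrip a limited amount of regulator, and a negative result needs retesting near the induction threshold.

Here, however, the Rab is equally abundant and equally well recruited without interferon. Lowering the dose would leave the kinase facing the same amount of target, and there is no rising loading curve to explore. A dose series is unnecessary. He has also measured the amount on each phagosome, so partial losses would have registered, and his brightfield outlines avoid favouring bright compartments.

He should finish as planned. For each repeat, he should calculate 1 − (mean active intensity / mean control intensity), then give the average and its confidence interval alongside the distributions. The report can say that the kinase did not detectably reduce Rab recruitment in these cells, with the interval showing how large a reduction remains compatible with the data.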